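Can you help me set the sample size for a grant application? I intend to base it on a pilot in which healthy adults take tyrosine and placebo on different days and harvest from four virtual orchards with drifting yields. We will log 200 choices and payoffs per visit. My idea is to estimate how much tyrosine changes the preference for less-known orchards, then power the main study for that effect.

Each harvest choice reflects expected yield, interest in neglected orchards and a tendency to repeat earlier choices. How you model that tendency affects the number entering your power calculation. For healthy adults facing four drifting options, tyrosine's exploration effect is about zero if only the last choice counts, but borderline negative with a fading choice history, which fits better.

Track expected yield μ with a Kalman filter, and let U count the different orchards visited since this one. Make choice probability proportional to exp[β(μ + φU + ρH)], where β is consistency, φ exploration and ρ repetition. Zero the history H at each visit, then update every orchard after each choice by H ← H + α(chosen − H), where chosen is 1 or 0.

Fit the pilot hierarchically with α = 1, then with α free between 0 and 1, allowing treatment shifts in β, φ, ρ and the free α. Compare leave-one-out prediction and the φ shifts.

If those shifts differ, test both models on simulated changes in φ, ρ and α, separately and combined, since their ability to tell these apart is unsettled. Plan around the history estimate and its interval if that model separates the changes and predicts your pilot better. Failing that, present both estimates and budget for the more demanding scenario.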